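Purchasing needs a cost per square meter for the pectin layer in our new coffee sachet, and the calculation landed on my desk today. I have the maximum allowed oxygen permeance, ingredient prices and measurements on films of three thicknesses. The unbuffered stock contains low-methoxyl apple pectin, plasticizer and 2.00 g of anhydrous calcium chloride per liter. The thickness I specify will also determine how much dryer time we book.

The natural first move is to calculate the required thickness from the existing films and price it. But I could end up paying for extra polymer to compensate for our choice of salt. With chloride, the stock probably sits near pH 3.5, pectin's pKa, so half the potential calcium binding sites are protonated. Acetate or propionate shifts it to 4.4–4.8 and can reduce oxygen passage, most likely through fuller crosslinking.

I will request a liter containing 3.36 g of anhydrous calcium propionate in place of the chloride, which keeps calcium equimolar. A gram-for-gram swap would cut the calcium by about 40%. We must also check spreading, because viscosity may double.

Experience with this substitution is uneven, so I cannot budget a saving yet. I will have several films of each formulation measured at the sachet's working humidity, and multiply each permeance by its thickness to get permeability.

The lower mean permeability, divided by the allowed permeance, gives the thickness to cost. I will confirm it on a film that thick before booking the dryer.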